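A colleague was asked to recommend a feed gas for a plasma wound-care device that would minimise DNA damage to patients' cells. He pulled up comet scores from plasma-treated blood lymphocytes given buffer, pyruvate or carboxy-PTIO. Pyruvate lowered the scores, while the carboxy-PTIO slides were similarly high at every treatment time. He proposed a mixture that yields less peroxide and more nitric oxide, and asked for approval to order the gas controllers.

The order should wait, because these scores do not clear nitric oxide. Carboxy-PTIO can shield naked DNA while causing something like 60% comet damage in lymphocytes by itself, whatever the plasma dose. His high, level scores fit that pattern. The compound looks benign or even protective in some other cells and assays, so this explanation needs testing at his bench.

He should prepare lymphocytes with each scavenger, its solvent or buffer, copy the original embedding and incubation exactly, and leave the plasma off. A positive control belongs in the same run. If carboxy-PTIO raises damage, he needs a gentler condition that still protects plasmid, or another scavenger. Subtracting the high baseline would only make a toxic reagent look perfectly protective.

With a clean baseline, he can repeat the time course from zero in three independent experiments, look for a shallower rise than with vehicle, and confirm the finding by an independent method. For now, the recommendation should list nitric oxide's contribution as undetermined and name reagent damage as a possible confounder.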